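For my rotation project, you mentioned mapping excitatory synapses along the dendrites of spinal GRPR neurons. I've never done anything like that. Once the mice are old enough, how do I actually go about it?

You'll label a few GRPR neurons, tag their excitatory synapses with PSD95-tagRFP, and mark those along traced dendrites. The usual Homer stain undercounts on these cells, even when neighbouring synapses stain well. Allow about two months, and we'll arrange surgical training first.

1. Co-inject Cre-dependent AAV9-hSyn-flex-PSD95-tagRFP (5 × 10⁹ genome copies) and AAV8-CAG-flex-GFP (2.6 × 10⁸) into the lumbar dorsal horn of adult Grpr-Cre mice, in 300 nl per site. For CreERT2 mice, give tamoxifen four to five days later. Pilot a few GFP dilutions, because overlapping cells are hard to trace. Brainbow AAVs help with crowding, but their red labels clash with tagRFP.
2. After about 18 days, perfuse with 4% formaldehyde, postfix for two hours, and cut 60 µm sagittal sections, which preserve the rostrocaudal dendrites.
3. Stain for GFP and VGLUT2 (most local excitatory boutons), reserving red for tagRFP. Use three days in primaries at 4°C with 0.3% Triton, then secondaries overnight.
4. Take confocal stacks of well-isolated cells expressing both constructs with the 63x oil objective, using roughly 80 nm pixels and 0.3 µm steps without saturation.
5. Trace in Neurolucida or Fiji's SNT, then mark tagRFP puncta within shafts and spines, noting VGLUT2 contacts. Judge these in single planes, since projections create false overlaps. Most spines should contain a punctum.
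6. Calculate synapses per 100 µm and plot them against distance from the soma. Aim for about five cells from each of three or four mice, summarised by animal. Extra PSD95 can alter synapse number, so compare spine density with GFP-only controls.

While the mice grow, practise on spare tissue and check that staining reaches the middle of the section. We can score your first dendrite together.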